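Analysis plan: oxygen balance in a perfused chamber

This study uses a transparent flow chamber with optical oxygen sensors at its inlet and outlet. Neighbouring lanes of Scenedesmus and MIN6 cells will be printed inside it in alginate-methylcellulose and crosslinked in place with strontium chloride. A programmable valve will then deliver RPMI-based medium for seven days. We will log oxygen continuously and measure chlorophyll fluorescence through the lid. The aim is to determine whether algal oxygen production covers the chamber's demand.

Oxygen output from printed Scenedesmus depends on which liquid follows the crosslinker. Switching directly from strontium to RPMI-based medium can kill the algae over several days, despite a normal initial appearance. A simple two-liquid valve program could therefore make a sound chamber design seem inadequate. The essential requirement for each run is an intervening five-minute hold in algal TRIS-phosphate (TP) medium.

1. TP will contain 0.75 g/L sodium nitrate in place of ammonium chloride. The perfusate will be RPMI and TP at 3:1, with full-strength serum, supplements and algal trace elements, and with 100 µg/mL ampicillin replacing penicillin/streptomycin.
2. Lanes will be laid close together with minimal contact and exposed to 70 mM SrCl₂ for ten minutes.
3. The chamber will be drained and filled at once with TP. The pump will pause for five minutes, counted from when every lane is covered. A passing flush is too short to help much, and plain buffer is an untested substitute.
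4. Perfusate will then replace the TP. Culture will proceed at 37 °C and 5% CO₂ with red illumination (590–660 nm, about 100 µmol photons/m²/s), since constant white light damages beta cells.
5. Net oxygen production will be calculated at steady state as flow rate × (outlet − inlet concentration), corrected against a cell-free chamber. Positive values will indicate that supply exceeds consumption.

The protection is unexplained and has been shown for a single strain, so we will verify it under flow. Chambers with the hold, chambers without it and algal chambers fed only TP will be assessed on days one, four and seven for greening and Y(II) = (Fm′ − F)/Fm′. Here F is steady fluorescence under illumination and Fm′ is its peak during a saturating flash. Recovery can take four to seven days, so weak early yields will be interpreted alongside the oxygen record. MIN6 survival will be checked by live/dead staining with and without the hold, as an acceptable insulin stimulation index does not establish viability.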